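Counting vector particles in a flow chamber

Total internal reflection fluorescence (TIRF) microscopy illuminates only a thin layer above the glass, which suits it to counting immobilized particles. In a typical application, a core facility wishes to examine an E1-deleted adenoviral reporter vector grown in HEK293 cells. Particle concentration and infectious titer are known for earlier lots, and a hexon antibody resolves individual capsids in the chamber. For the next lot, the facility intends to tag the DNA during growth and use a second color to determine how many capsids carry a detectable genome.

The outcome is largely settled in the culture dish. Although 5-ethynyl-2′-deoxycytidine (EdC) is a standard genome tag in A549 cells, it gives no useful labeling of adenoviral DNA in HEK293 or HER911 cells. Replication continues, so a good titer offers no warning. By inference, nearly all the particles will be unlabeled, and even the sensitivity of TIRF cannot compensate. The cause is unsettled, and other complementing lines must be tested individually.

The appropriate tag is 5-vinyl-2′-deoxyuridine (VdU), revealed by acridine orange–6-methyl-tetrazine (AO-6MT). This copper-free probe reacts rapidly because it intercalates into DNA. Conventional tetrazine dyes should not be expected to work.

Validate incorporation first. Expose infected producer cells on coverslips to VdU at concentrations up to 50 µM during hours 16 to 20. Fix them (3% paraformaldehyde, 15 minutes), quench (25 mM ammonium chloride, 10 minutes), and permeabilize (0.5% Triton X-100, 5 minutes). Immunostain viral DNA-binding protein with a far-red secondary, then incubate in freshly prepared AO-6MT (50 µM in PBS, 4 hours, 37°C). Fluorescence should match the antibody pattern and exceed that of infected controls lacking VdU. Check infectious yield against unlabeled cultures, and measure the contribution of any GFP reporter, whose spectrum overlaps the probe's.

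For the lot itself, keep the chosen VdU concentration present from the fourth hour of infection until harvest, since capsids preferentially receive DNA made late. Adsorb purified particles to the chamber's polylysine-coated coverslip, then fix and quench as above. Stain hexon in far-red, apply AO-6MT under the same conditions, and rinse. Heat opening is unnecessary.

Set the detection threshold in a second chamber containing unlabeled particles, stained and imaged identically, and calculate:

Labeled fraction = AO-6MT-positive hexon spots ÷ all hexon spots.

Labeling may be incomplete, so a capsid without signal is not necessarily empty.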